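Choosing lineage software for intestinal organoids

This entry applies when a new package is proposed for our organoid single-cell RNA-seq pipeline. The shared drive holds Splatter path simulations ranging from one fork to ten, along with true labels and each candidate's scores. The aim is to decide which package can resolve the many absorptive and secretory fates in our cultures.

1. Before trusting scores, calculate the share of nearest-neighbour links connecting branches without a common fork, in normalized expression and each embedding. Larger Splatter trees increasingly double back, handicapping packages unequally.
2. Inspect plots coloured by true branch, because that share is an unvalidated indicator.
3. Compare packages only at fork counts where such links are rare, listing others separately. Otherwise, overlap masquerades as complexity.
4. Repeat these checks and the comparison with another simulator, fixing cells per branch. Accept only advantages seen in both, since either generator could favour one package.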